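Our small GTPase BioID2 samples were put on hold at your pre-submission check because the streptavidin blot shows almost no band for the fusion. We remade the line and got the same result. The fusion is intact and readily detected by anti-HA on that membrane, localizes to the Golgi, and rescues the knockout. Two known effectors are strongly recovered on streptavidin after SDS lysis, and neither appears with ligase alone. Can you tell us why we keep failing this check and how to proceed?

Your fusion most likely labels its neighbors well but labels itself poorly, making this a false alarm from our check. On the evidence you describe, the samples should proceed, and you don't need another line.

Self-biotinylation is only a proxy for ligase activity. It depends on accessible lysines within reach, and a small bait on a compact ligase may offer few. Recovering two known effectors after SDS lysis, with neither in the ligase-only control, is stronger evidence, since ordinary binding should not survive those conditions. The HA blot, localization and rescue also argue against degradation or misfolding.

Please send us the following with your submission details so we can review the hold:

- Include the uncropped streptavidin and HA blots from the same membrane.
- Add the effector blots, showing inputs and the ligase-only control.
- Attach the localization and rescue data, with a note requesting that effector recovery replace the self-labeling criterion.

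Meanwhile, keep the samples at −80 °C. For the run, we recommend at least three biological replicates each of bait and ligase alone, processed together. A Golgi-targeted BioID2 control, if available, will help separate specific partners from general Golgi residents.

The GTPase itself may be weak in the mass spectrometry results, so avoid normalizing to bait abundance and use the two effectors as positive controls.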